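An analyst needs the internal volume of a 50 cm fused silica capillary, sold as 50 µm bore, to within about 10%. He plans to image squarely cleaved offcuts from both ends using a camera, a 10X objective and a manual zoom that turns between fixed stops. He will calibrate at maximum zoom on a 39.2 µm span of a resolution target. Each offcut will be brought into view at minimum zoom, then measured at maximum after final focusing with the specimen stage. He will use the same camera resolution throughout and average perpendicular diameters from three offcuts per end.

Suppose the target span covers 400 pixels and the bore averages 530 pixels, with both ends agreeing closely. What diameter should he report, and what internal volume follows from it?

Each offcut is cleaved, mounted, located at low zoom and brought into focus at high zoom. Rigid silica neither swells nor relaxes during these steps, and warming under the lamp changes its size negligibly. The bore photographed is therefore the bore of the tubing, and only the optics could have changed since calibration.

The zoom might fail to return to the same magnification. Because volume depends on diameter squared, a 10% error would require a scale error of about 5%, or roughly 26 pixels across this bore. Maximum zoom is a fixed mechanical stop, which should repeat to roughly 1% or better. Focusing with the stage restores the same object distance, and the camera resolution is unchanged, so the calibration carries over.

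Edge placement might add roughly 1 µm of uncertainty in diameter, or 4% in volume, which is also within tolerance.

The scale is 39.2 µm divided by 400 pixels, or 0.098 µm per pixel, so 530 pixels corresponds to 51.9 µm. He should report a diameter of about 52 µm. The cross-section is about 2,120 µm², giving an internal volume of about 1.06 µL over 50 cm, comfortably within the required 10%.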